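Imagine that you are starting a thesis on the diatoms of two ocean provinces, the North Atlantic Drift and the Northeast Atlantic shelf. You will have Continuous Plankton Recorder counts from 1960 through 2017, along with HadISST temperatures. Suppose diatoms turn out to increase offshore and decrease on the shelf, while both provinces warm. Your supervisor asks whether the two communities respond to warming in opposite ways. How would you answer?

Begin by asking whether both sets of samples show the warming. On the shelf, recorder locations warm at about the provincial rate. In the Drift they do not track it, and their temperatures can stay flat or fall as the province warms. The warming is only about 0.01–0.02°C a year, and the gap can be that large or larger.

You might object that you have adjusted for latitude and month. The gap survives that. Differences between places and seasons are far bigger than decades of warming, and a regression handles only the terms you give it. Perhaps routes drift east or west into colder water, or perhaps warm and cool decades are unevenly covered. You can detect the problem without knowing which.

First, make sure each province is suitable. You would skip one that was mostly under ice or stretched far beyond the survey.

Second, build two temperature datasets for each province from the monthly 1° HadISST grid. One holds the cell-months matching your samples. The other holds every cell-month in the province over the same years.

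Third, fit the same model to each. Temperature equals a month effect, plus a times latitude minus mean latitude, plus b times year minus 1960, plus Normal error.

Fourth, compare b and its 95% interval within each province. Don't be reassured because the seasonal cycles and latitude gradients look alike, as the year trends can still differ. And don't worry if the samples are consistently a little colder, because a constant offset changes no slope.

Finally, let the slopes decide your wording. Expect agreement on the shelf and a mismatch offshore. The mismatch does not show that the offshore diatom trend is biased, and the comparison does not correct it. So discuss the shelf decline against regional warming, report the offshore increase as an increase in the samples, and tell your supervisor that this contrast does not establish opposite responses to warming.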